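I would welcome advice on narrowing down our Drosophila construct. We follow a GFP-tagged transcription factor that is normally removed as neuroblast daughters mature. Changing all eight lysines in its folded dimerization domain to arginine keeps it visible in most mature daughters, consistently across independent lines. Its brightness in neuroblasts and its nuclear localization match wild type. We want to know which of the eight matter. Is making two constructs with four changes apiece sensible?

Yes, divide the eight into two groups of four and keep subdividing whichever preserves the signal. Heavily substituted domains can mislead when the mutant still disappears, because some changes may conceal another's protective effect. Yours persists, so the effect you are mapping has plainly survived all eight substitutions.

Score the proportion of fluorescent daughters at the same stage in each line, with wild type and the full mutant as controls. Finish by testing the suspected residue alone against the other seven together. If neither half persists, try combinations across halves, since lysines can act redundantly.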